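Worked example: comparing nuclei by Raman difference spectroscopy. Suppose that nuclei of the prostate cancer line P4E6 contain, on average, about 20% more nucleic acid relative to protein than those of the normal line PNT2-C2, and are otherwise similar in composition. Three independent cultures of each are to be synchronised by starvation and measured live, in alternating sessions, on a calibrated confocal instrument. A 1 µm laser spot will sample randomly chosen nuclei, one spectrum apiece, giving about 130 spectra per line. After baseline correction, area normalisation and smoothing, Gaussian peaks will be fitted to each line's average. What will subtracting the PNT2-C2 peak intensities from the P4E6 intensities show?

Raman difference spectroscopy was developed largely on homogeneous samples such as solutions. It relies on each sampled volume representing the whole, on signals adding in proportion to concentration, and on a common intensity scale. Nuclei satisfy the additivity requirement well, but the other two need examining.

A nucleus is not homogeneous, and a 1 µm spot may strike a nucleolus, dense chromatin or nucleoplasm. One spectrum therefore represents its nucleus poorly, but the quantity sought is a population mean. If the nucleic acid to protein ratio varies between spots by roughly 30%, then 130 spectra give a standard error of about 2.6% per line and 3.7% for the difference. A 20% effect is about five times that. The scatter would have to approach 80% to make it marginal. Variation between cultures does not shrink with more spots, but matched synchronisation and alternating sessions make it unlikely to erase an effect this large. Sampling should therefore affect the precise heights more than the pattern.

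Nuclei also lack a fixed internal standard, so area normalisation expresses each band as a share of the total. If nucleic acids supply roughly a quarter of the PNT2-C2 signal, raising them by 20% increases the total by 5%. After normalisation, their bands rise by about 14% and protein bands fall by about 5%. This changes the magnitudes while preserving the compositional contrast.

The subtraction should thus show positive differences at nucleic acid bands, notably near 785, 1095, 1485 and 1575 cm⁻¹, and proportionally smaller negative differences at protein-dominated bands, such as 1003, 1450 and 1660 cm⁻¹. Mixed bands may nearly cancel. The 785/1003 ratio should be roughly 20% higher in P4E6, and the negative protein values indicate a smaller share of the signal, without establishing any absolute loss of protein.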